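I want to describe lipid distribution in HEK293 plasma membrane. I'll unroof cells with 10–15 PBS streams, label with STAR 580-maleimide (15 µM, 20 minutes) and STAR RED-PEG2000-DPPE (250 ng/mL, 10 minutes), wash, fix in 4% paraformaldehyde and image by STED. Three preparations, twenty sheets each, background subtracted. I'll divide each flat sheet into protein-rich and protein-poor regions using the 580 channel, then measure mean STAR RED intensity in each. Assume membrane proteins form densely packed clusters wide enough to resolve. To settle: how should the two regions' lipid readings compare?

Let's start with area. Where proteins pack densely, they take up space that lipid would otherwise fill, so we expect fewer lipid probes per pixel. Both regions share a flat sheet and the same staining, so labelling and illumination differences largely cancel.

What might not cancel? The probe carries a bulky PEG linker and saturated chains, so it may enter crowded regions less readily than native lipids do. That could appreciably change the size of the contrast, but reversing it would require a preference for clusters strong enough to outweigh both the lost area and the crowding, which is unlikely.

Could the protein dye create gaps by quenching? Energy transfer runs from STAR 580 to STAR RED, so it would mainly dim the protein signal. Contact quenching or displacement would require very dense dye right beside the probe, which is unlikely with labelling limited to accessible thiols. Any 580 bleed-through would make the gaps shallower.

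So we should measure lower mean STAR RED intensity in the protein-rich regions and higher intensity in the protein-poor ones. The clusters should be dimmer without being black, since lipid remains between proteins and the optics blur the edges. We should report that ratio as relative probe density, without equating it to an exact lipid content.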